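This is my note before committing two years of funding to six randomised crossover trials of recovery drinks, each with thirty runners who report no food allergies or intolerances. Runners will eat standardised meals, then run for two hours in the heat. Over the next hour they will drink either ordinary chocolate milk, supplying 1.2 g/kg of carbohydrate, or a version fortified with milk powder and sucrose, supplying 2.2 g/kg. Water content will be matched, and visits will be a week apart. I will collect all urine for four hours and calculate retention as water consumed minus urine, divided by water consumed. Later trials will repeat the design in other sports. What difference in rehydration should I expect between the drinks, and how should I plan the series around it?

My first expectation is that the fortified drink will produce less urine. It brings more carbohydrate, protein, sodium and potassium, which should slow water delivery and help retain it. Matched water removes volume as an explanation, while randomisation, standard meals and a week between visits deal reasonably with order and carryover. The extra protein and salts prevent you from crediting carbohydrate alone, but that is acceptable if you are comparing whole drinks.

Milk powder also brings lactose, though, so let me put in quantities. A 70 kg runner gets 84 g of carbohydrate from roughly 800 mL of ordinary chocolate milk, including about 40 g of lactose. The fortified version supplies 154 g in the same water. If half the addition comes from powder, lactose reaches about 75 g within an hour. Reporting no intolerance tells us little about that dose, which exceeds the usual load in a lactose challenge. And two hours of running in heat can temporarily impair gastric emptying and intestinal absorption.

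Where would the water go? Some could stay in the stomach, while a strongly hypertonic drink and unabsorbed sugar could hold water in the bowel or draw it from the circulation. Some might leave as loose stool. Your formula scores all of that as retained. Worse, water drawn from the blood would suppress urine further, so poorer rehydration could earn a better score. Weighing the runners would not settle it, because water in the gut still registers on the scales. Repeating the design in other sports would carry the same bias along.

So I expect higher calculated retention with fortification, and am fairly confident of that direction. I have much less confidence in any true benefit at four hours, which could be absent or reversed.

Fund only the first trial for now. Add serial plasma volume estimates from haemoglobin and haematocrit under standardised posture, and record stool losses together with gut symptoms. Release the other five only if the urine advantage comes with better plasma volume recovery and no excess gut losses. Otherwise, reformulate the drink first.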